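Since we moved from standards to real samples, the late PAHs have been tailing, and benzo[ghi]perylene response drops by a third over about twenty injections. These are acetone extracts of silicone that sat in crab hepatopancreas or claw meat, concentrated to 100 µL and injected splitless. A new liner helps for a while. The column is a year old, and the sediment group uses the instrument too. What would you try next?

My bet is co-extracted lipid, especially from hepatopancreas, fouling the liner and now the column head. Trim 0.5 to 1 m, and replace the liner (deactivated, with wool) and inlet seal.

Then clean up the extracts: exchange into hexane, pass through about 1 g of silica and elute with hexane/dichloromethane (roughly 70:30), checking recoveries. Add deuterated benzo[ghi]perylene and a guard column.

To confirm, run twenty standards after maintenance, then bracket crab extracts with standards. A decline only with crab points to your matrix. Check after sediment batches too, since they can leave residue.

If standards still tail, look for a cold spot, with the inlet and transfer line around 300 °C, then clean the source if you're using MS. Replace the column only if those fail.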